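How far does an inhibitor reach? Bafilomycin stops digestion in lysosomes, but the pump it blocks also acidifies the Golgi. Long treatment probably stalls some proteins there, hiding their normal delivery to lysosomes.

Repeated doses of potassium iodide remove hydrogen peroxide from Arabidopsis buds, but also raise the petals' superoxide signal, for unknown reasons. Altered cell shape could reflect either oxidant. Each treatment changes something besides its target.

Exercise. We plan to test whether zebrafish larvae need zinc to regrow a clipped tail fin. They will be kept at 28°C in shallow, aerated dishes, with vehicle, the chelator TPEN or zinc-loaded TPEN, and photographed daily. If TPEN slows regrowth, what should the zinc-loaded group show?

Solution. A single agent defines the dependence, so anything related that it hits will be counted under its target's name. Copper is the neighbour here, as the Golgi and superoxide were above. If regrowth needs copper, zinc's importance will be overstated.

Expect normal regrowth whichever metal matters, provided that TPEN acts by chelation. Oxygen lets TPEN capture tightly held Cu(I) as Cu(II), and bound zinc blocks that capture as well. In larvae this is a suspicion to test. Alongside TPEN, run PSP-2, a cell-permeant Cu(I)-selective chelator, both empty and loaded with equimolar Cu(I). Choose tolerated doses, and check copper depletion by elemental mass spectrometry. Slower regrowth with empty PSP-2, but not loaded, would implicate copper.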